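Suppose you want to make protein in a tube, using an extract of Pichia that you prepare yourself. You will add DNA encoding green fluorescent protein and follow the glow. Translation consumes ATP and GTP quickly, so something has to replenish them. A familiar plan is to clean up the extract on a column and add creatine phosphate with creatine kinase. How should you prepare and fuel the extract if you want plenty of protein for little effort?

Your best bet is to do less to it. Break the cells cold, spin out the debris, and skip both gel filtration and dialysis. Use that crude lysate at 35% of the reaction, with 40 mM fructose-1,6-bisphosphate, or FBP, and 7.6 mM magnesium acetate. Expect around twice the protein that creatine phosphate would give in the same lysate. That advantage is established for strain DSMZ 70382 making green fluorescent protein, though careful tuning of creatine phosphate could shrink it.

Why might you miss this? In gel-filtered lysate, creatine phosphate comes out ahead, so anyone who compares fuels only after the column will throw FBP away. Perhaps the column removes small molecules that glycolysis needs. But the two rankings are not like for like, and reporter, readout or batch could be responsible.

Do not count on NAD, cyclic AMP and phosphate to rescue a filtered extract, either. Even in crude lysate, added NAD lowers yield, and the other two give no detectable help. So keep the extract crude, feed it FBP, and leave those three on the shelf.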